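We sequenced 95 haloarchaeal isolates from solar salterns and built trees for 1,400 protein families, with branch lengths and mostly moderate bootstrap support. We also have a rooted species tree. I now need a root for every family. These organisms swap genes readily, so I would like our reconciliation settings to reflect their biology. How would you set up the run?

Set loss to 1, duplication to 2 and transfer to 5. Frequent swapping makes a low transfer cost sound realistic, but rooting improves when you raise it from the usual 3. Whether going above 5 helps is unknown.

Next, decide which families should be rooted that way at all. Run minimal ancestor deviation (MAD) on every tree. It picks the root that puts the ancestors of leaf pairs closest to halfway along their connecting paths. Reconcile the MAD-rooted trees and count transfers. Use reconciliation roots only for well-supported trees with up to about five transfers per hundred leaves, or ten if the topology is nearly certain. Keep MAD elsewhere, which will probably mean most of your families. Tree error misleads even tuned reconciliation, and abundant transfer sends its roots toward the tips, with accuracy approaching chance.

Finally, look at the widespread families. Roots that repeatedly isolate one or two sequences are suspect unless your species tree is similarly lopsided. Inspect trees with strongly unequal rates, where MAD is weaker, but don't discard a MAD root for costing a few percent more than the cheapest reconciliation.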